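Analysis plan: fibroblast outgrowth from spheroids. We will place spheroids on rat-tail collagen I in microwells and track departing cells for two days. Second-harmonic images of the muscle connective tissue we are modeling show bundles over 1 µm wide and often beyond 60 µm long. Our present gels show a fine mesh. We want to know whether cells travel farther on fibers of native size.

The primary contrast will be bundled versus fine gels. Since gelling at 4 °C is unlikely to reach native dimensions, we will crowd collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy, roughly 200 mg/mL. Neutralized collagen (2.25 mg/mL) will be combined 1:1 with double-strength PEG, held at 37 °C for one hour and washed twice. Larger PEG at equal occupancy will supply shorter, thinner fibers, possibly through viscosity, and uncrowded gels the finest. Evidence is limited, so imaging must confirm this ranking. Outgrowth will be reported alongside stiffness, which bundling also raises.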